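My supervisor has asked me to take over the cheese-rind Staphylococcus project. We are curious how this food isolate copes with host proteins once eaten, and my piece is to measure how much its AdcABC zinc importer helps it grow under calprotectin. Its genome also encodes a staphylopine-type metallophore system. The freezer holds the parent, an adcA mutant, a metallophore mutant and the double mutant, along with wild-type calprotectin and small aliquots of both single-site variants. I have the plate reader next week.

The decision that matters most is which protein supplies the headline number. The zinc-only variant is tempting, but disabling the other site releases manganese and ferrous iron from calprotectin's control. Those metals seem to get in the way of zinc uptake by a broad-spectrum metallophore, pushing cells onto AdcA. I could end up reporting a dependence that my reagent created. My main series must use wild-type protein.

I need one medium throughout. I will try 38% tryptic soy broth in buffer with about 2 mM calcium, adding manganese and zinc at 1 µM each. I must resist topping up manganese to make things zinc-specific, since that might bring the same trouble back.

Next I will find doses that take the parent from unaffected to strongly inhibited. After subtracting blanks, I get each strain's R by dividing its optical density with protein by its density without. The defect is 1 − R(mutant)/R(parent), and every protein and dose gets its own entry.

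What if that comes out near zero? Then I turn to the other two mutants. If losing both systems hurts more than losing either, their functions overlap.

If the aliquots stretch, I will compare the two variants at the same concentration, so their nominal zinc capacities match. An adcA defect with only the zinc-only protein would implicate the freed metals. I would follow that with separate manganese and iron titrations, keeping zinc and protein steady, to see whether the gap grows.

I should not promise this pattern. Its support comes from limited work in S. aureus, nobody has pinned it on a particular metal, and extra metals might harm zinc-starved cells by other routes. Our isolate's metallophore genes make it plausible here, but only my own comparison can establish it.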